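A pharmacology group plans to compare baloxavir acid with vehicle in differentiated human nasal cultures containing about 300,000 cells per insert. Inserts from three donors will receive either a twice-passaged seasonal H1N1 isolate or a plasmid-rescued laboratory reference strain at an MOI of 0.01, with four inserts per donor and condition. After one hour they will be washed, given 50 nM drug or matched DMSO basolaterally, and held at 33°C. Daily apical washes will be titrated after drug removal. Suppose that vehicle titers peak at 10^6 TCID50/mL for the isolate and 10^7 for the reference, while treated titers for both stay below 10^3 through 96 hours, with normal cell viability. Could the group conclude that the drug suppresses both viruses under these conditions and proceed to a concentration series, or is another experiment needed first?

Low treated titers only mean something if the viruses would otherwise have grown, so we start with the vehicle inserts. An MOI of 0.01 on 300,000 cells is about 3,000 infectious units, which makes chance failure of infection unlikely. Peaks of 10^6 and 10^7 TCID50/mL after washing show that both viruses replicate well at 33°C. Against those peaks, treatment lowers titers more than 1,000-fold for the isolate and more than 10,000-fold for the reference.

Could we be seeing damaged cultures that cannot make virus? Viability is normal and DSMO is matched, so that explanation has little support. Could drug carried into the titration be hiding infectious virus? That deserves thought with so potent a compound, but dosing is basolateral, sampling is apical, and drug is removed before titration. Could we have missed a brief peak? Daily washes collect accumulated virus, so a large burst would be hard to miss, and a rebound after 96 hours lies outside the claim.

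Next we ask whether the histories of the viruses matter. Two passages can select variants, and a rescued laboratory strain may behave differently from circulating virus. However, each is compared with its own vehicle control, so their tenfold difference in growth does not confound the result. We cannot say that they are equally sensitive, but that is what a concentration series will address. Three donors would give a poor estimate of variation across people, yet they are adequate for showing an effect this large in these cultures.

Finally, the result makes pharmacological sense. Baloxavir acid is the active form, so the cells need not convert a prodrug, and it typically inhibits influenza at low nanomolar concentrations. Adding 50 nM an hour after infection should strongly restrict the repeated rounds of replication on which these titers depend.

We can conclude with high confidence that the drug suppresses both viruses through 96 hours under these conditions. The group should proceed directly to the concentration series.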